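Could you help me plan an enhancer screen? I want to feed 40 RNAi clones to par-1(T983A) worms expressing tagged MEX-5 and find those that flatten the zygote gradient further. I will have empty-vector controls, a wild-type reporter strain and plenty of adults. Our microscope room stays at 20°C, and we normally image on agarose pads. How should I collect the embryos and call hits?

Most people would mount the youngest zygotes available and let them develop on the pad. But par-1(T983A) embryos can give variable results under compression, which could create false hits or bury real ones. The error has no dependable size or direction, so do not rely on the vector control to cancel it. Mechanical interference with polarization is one candidate explanation, alongside early dissection, time in buffer and imaging stress.

Before screening, take mutant and wild-type worms on empty vector and prepare four groups of each. Mount before or during pronuclear migration, using either plain pads or spacers thicker than the embryo. Compare gradient mean and scatter at pronuclear meeting. Trouble restricted to pads suggests pressure. Trouble in early embryos on both mounts suggests handling or time away from the mother.

If the early groups differ, my opening attempt would be to let polarization happen in the uterus:

1. Dissect adults in M9, transfer the embryos to 2% agarose and keep them at 20°C.
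2. Add the coverslip and stage at once in transmitted light.
3. Keep zygotes whose maternal pronucleus is already heading toward the paternal one, or that have just reached meeting. Two pronuclei sitting apart do not show that movement has begun.
4. Drop younger and doubtful embryos instead of waiting for them. Decide before seeing fluorescence, for every clone and control.
5. Image at meeting and divide background-subtracted anterior intensity by background-subtracted posterior intensity.

Do not add mitotic embryos to fill out a sample. Even when mounted late, this mutant has a reduced gradient that drops further in mitosis, so older embryos would mimic enhancement.

If pads also disturb the late group, try spacers, and if mounting makes no difference, mount early as usual. Settle that choice first, then call as hits the clones that reproducibly lower the ratio relative to stage-matched mutant vector controls.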